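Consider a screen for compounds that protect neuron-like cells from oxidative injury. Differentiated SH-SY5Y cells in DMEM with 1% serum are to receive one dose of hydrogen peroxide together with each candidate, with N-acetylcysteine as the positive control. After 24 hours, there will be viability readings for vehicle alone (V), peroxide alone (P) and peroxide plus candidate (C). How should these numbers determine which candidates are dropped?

Peroxide removes V − P of the signal and a candidate restores C − P, so percent protection is 100 × (C − P)/(V − P). Both differences depend on the medium. In these cells, the same dose costs about twice as much viability in Neurobasal/B27, where carnosic acid protects despite scoring negative in DMEM. N-acetylcysteine protects in both, so it cannot expose that miss. Whether milder injury explains the miss is unsettled. Therefore, titrate peroxide in both media, measure viability and LDH release (membrane damage), and compare protection at equal injury. Keep candidates that protect in either medium.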